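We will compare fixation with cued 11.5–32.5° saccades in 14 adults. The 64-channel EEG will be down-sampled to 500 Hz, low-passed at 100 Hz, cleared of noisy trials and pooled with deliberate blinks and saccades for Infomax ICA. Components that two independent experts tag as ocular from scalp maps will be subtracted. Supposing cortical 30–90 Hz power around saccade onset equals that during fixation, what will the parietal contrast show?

The contrast will most likely show a brief, broadband excess of parietal power at saccade onset, even with cortical gamma unchanged.

Its source is the saccadic spike potential, a roughly 20 ms transient produced as the eye muscles are recruited. Blinks and eyeball rotation give large components with familiar frontal maps, which both experts will tag. The spike carries little variance, often splits across components, and pairs negativity around the eyes with a parietal positivity that can look neural. Both experts are therefore liable to leave the same residue. Saccades this large produce a strong spike on every trial, with energy well inside 30–90 Hz, and fixation has no time-locked equivalent to cancel it.

We will therefore not read an onset burst as cortical. We will also select components by their saccade-locked time courses, train ICA with extra weight on onset samples, and compare any remaining effect with the radial EOG. A burst sharing that signal's timing and spectrum will be treated as residual eye muscle activity.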